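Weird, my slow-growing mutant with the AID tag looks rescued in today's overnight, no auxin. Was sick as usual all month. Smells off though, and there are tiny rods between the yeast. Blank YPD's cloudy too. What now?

That's bacterial contamination, almost certainly from the YPD given the cloudy blank. The apparent rescue is most likely bacteria adding to the OD.

Bleach the culture and that bottle, discard today's measurements, and check anything else grown in the same batch. Restart from your glycerol stock or a clean older plate, streak for single colonies, and inoculate fresh YPD in sterile tubes.

Incubate an uninoculated blank alongside, and check the culture under the microscope before using it. You should see the usual slow growth again. If the new blank clouds, replace shared additions such as glucose, then check your tips, tubes and autoclave run. Small medium aliquots will help limit a repeat.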